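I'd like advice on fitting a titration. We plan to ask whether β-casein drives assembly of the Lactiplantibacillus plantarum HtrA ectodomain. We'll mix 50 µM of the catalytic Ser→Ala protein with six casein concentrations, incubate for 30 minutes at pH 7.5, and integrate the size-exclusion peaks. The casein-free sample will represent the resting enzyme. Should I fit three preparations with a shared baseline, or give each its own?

Either fit assumes that your zero point, measured on a deactivated protein, is where the natural one starts. When the means of holding a system still also moves its starting state, every change calculated from that state inherits the error.

You need the Ser→Ala substitution to keep casein intact, but it may bring assembly with it. One Gram-positive HtrA ectodomain is a monomer with its serine and mostly a hexamer without it, before any substrate is added. If yours is similar, much of the protein will start out assembled, and you could conclude that the enzyme is preformed and casein does little. Mutant monomers and hexamers can also exchange slowly, so baselines might reflect each preparation's history. Why the mutant assembles is unknown, and refolding it to shed peptides would not exclude a direct effect of the mutation.

Establish the resting point with wild type before fitting anything. Make it with identical boundaries and tag, and purify it natively, which these ectodomains can tolerate. Check its length by SDS-PAGE and its activity on β-casein (10 µM each, 37°C). Then compare both proteins without casein at 10, 50 and 200 µM, bearing in mind that the wild type may well be monomeric rather than trimeric. If every mutant preparation matches it, share the baseline. If not, fit them separately, describe the curves as mutant-associated, and quote the resting state from the wild type alone.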